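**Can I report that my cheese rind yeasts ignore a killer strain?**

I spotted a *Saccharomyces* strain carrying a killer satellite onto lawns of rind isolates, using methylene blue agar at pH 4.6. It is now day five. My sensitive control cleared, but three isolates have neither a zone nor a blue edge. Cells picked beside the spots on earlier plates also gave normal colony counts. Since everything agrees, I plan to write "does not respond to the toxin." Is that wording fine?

**Accepted answer**

For now, write "no killing detected; morphology not assessed." Your three tests all detect death or inhibition. A yeast can pass them all and later form a white, raised halo enriched in elongated cells, which is easily mistaken for heavy growth.

1. Keep your plates, and set up more with a cured derivative beside the producer. Confirm that it has lost both the satellite RNA and its killing activity.
2. Score white or raised rings separately. Their timing is poorly established, so use a known halo-forming pair to set the endpoint. Failing that, looking every two days for two weeks is a reasonable but untested start.
3. Suspend lawn cells from beside each spot, even without a ring, and from distant lawn in buffered saline. Using a counting chamber and a fixed shape criterion, divide elongated cells by normal cells. Measure viability separately.
4. Compare about ten independent replicates, using Welch's t-test if variances differ.

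Starvation also causes elongation, so blame the toxin only if the cured spot lacks the effect. Nobody knows how common this response is. Report "no response detected" only if inhibition, death and shape change all remain absent with working controls.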